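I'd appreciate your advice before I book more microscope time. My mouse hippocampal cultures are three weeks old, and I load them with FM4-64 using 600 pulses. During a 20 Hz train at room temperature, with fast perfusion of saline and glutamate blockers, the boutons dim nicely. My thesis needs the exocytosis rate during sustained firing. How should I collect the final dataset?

Put a β-cyclodextrin scavenger, such as 1 mM Advasep-7, in your wash, and leave it in the perfusate until the last train ends. However quickly saline flows, it clears only dissolved dye. Membrane-bound FM4-64 can ride back into the terminal, making exocytosis look slower than it is.

Not every lab sees the same effect, so book time for three conditions: FM4-64 alone, FM4-64 with scavenger, and rapidly dissociating FM2-10 with scavenger. Collect your thesis data once the last two agree. Should FM2-10 still lead, work on dye removal first.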